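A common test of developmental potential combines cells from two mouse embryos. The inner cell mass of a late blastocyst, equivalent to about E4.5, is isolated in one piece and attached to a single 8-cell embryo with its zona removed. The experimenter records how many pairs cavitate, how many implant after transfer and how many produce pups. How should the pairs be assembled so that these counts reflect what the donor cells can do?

Place the ICM's primitive endoderm face against the host blastomeres, with its epiblast facing away. This rule follows from how each count arises.

A late ICM cannot make trophectoderm, so a normal blastocyst requires the host to enclose it. The ICM also has two different faces, one of epiblast and one of polarised endoderm. Presenting the epiblast seems sensible, as endoderm looks like a barrier to mixing. However, that leaves the endoderm outside, where it remains in place of trophectoderm. The likely explanation, still unproven, is that early blastomeres can surround endoderm they touch directly, whereas polarised trophectoderm cannot later spread over another polarised epithelium.

An embryo with this defect can still cavitate and implant, but it fails to reach term. The first two counts therefore conceal the error. If a fraction f of transferred pairs is correctly oriented, and these reach term with probability p, the expected birth rate is about f × p. Random pairing lowers f, and the loss is easily blamed on donor potential.

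The procedure aims to bring f close to one.

1. Use donors with a live endoderm reporter such as Pdgfra-H2B-GFP, preferably with hosts of another colour. A ubiquitous label cannot distinguish the faces.
2. After immunosurgery, locate the endoderm under a fluorescence stereomicroscope.
3. Place the ICM and host apart in M2 with 300 µg/ml phytohaemagglutinin.
4. Turn the endoderm towards the blastomeres and nudge the two until they adhere.
5. Rinse in M2, culture each pair in KSOM under oil, and recheck that the ICM has not rolled.
6. Transfer to oviducts of day-one pseudopregnant recipients after about 24 hours, or score lineages at 48 hours.

Reporter signal on the outer surface marks failure. Confirm in a pilot batch that continuous CDX2-positive trophectoderm encloses all donor cells. This check matters especially for freshly flushed E4.5 donors, because the evidence comes from E3.5 blastocysts cultured for a day.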